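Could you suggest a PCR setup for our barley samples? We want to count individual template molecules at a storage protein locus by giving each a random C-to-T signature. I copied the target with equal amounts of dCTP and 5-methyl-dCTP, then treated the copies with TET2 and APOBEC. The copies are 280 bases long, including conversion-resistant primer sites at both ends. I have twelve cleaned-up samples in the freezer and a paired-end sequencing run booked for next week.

Amplify with ordinary dNTPs and a polymerase that reads through uracil. APOBEC has turned the unprotected cytosines into uracils, which stall many proofreading enzymes.

The nucleotide mix becomes a concern when TET2/APOBEC-converted templates are around 10 kb long. Those can give little or no full-length product unless 5-methyl-dCTP is also included in the PCR after conversion. Your copies are 280 bases long, and no such need has been shown for short libraries. Their signatures are already fixed, and standard nucleotides will preserve them.

1. Prepare a 50 µl reaction for each sample with converted DNA, polymerase, 1× buffer, about 2 mM total magnesium, 0.3 µM of each primer, and 200 µM each of dATP, dCTP, dGTP and dTTP. Include a tube without template.
2. Denature at 94 °C for two minutes. Cycle through 94 °C for 15 seconds, your primers' annealing temperature for 30 seconds, and 68–72 °C for 30 seconds. Follow the enzyme supplier's temperatures if they differ.
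3. Using one sample first, remove aliquots between 15 and 30 cycles and run them on a gel. Use the lowest cycle number that supplies enough of the expected product for the remaining samples.
4. Clean up the products, add indexed sequencing adapters, and sequence with reads long enough for the pairs to overlap.
5. Merge the pairs and compare them with the unconverted sequence of the locus. Roughly 40–60% of the cytosines between the primer sites should have changed.
6. Group the reads by conversion pattern and count the groups. Allow for occasional mismatches, so that a sequencing error is not counted as a new template. Discard rare patterns that join the first half of one abundant signature to the second half of another, as these are probably PCR chimeras.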